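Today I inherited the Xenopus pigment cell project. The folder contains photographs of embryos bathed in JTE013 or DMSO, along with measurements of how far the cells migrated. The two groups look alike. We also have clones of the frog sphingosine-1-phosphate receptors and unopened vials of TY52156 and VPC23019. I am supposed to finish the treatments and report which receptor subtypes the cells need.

A quick report would dismiss S1pr2 without showing that JTE013 ever blocked it. Mammalian labels already mislead in zebrafish, on admittedly limited evidence: 50 µM JTE013 doesn't rescue S1pr2 overexpression, 100 µM TY52156 acts on S1pr1, and 50 µM VPC23019 seems broadly active. I can't borrow those assignments for frogs either.

I'll inject each frog receptor's mRNA separately, establish scorable phenotypes, and compare affected fractions across drug doses and vehicle. Only treatments that rescue a single receptor's phenotype will go into my migration assay, and I'll check the answer genetically.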